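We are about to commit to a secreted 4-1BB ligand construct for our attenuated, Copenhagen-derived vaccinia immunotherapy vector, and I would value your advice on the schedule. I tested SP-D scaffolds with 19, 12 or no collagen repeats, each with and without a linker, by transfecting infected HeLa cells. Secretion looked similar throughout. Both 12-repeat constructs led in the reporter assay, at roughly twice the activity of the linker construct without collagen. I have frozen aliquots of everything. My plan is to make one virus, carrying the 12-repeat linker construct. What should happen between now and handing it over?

The main change I would make is to start a second virus on the same day, carrying the collagen-free linker construct. An SP-D fusion with collagen can be secreted well in your screen yet poorly once its gene sits in the viral genome. A twofold lead could easily disappear, and finding out after a single build would cost you another round of virus construction.

The reason is unsettled, although collagen domains may be made poorly when expression is concentrated in viral factories. The evidence involves your strain background and cell line but only one fusion partner, so do not discard your leader either.

1. Confirm that the collagen-free construct retains the SP-D N-terminal peptide and coiled coil for oligomerisation, with the linker between coil and ligand.
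2. Generate both recombinants in parallel. The other 12-repeat construct is a poor backup, since it could fail for the same reason as the first.
3. Sequence the inserts and titre the stocks together.
4. Infect HeLa cells, or your production line if different, with matched multiplicity, cell number, medium volume and harvest time. Include the empty vector and repeat on separate days.
5. Serially dilute the new supernatants and your frozen aliquots in the same reporter run. Record the dilution factor giving one fixed signal below the plateau. Divide the 12-repeat score by the collagen-free score for each setting. A ratio that drops from about two to below one means that the order has reversed.
6. Blot equal volumes under reducing conditions with an antibody to the shared ligand. Weak bands indicate a shortage of protein, whereas normal bands with weak activity suggest faulty function or assembly. Non-reducing gels reveal only multimers held by disulfides.
7. Hand over the recombinant that consistently gives more activity per volume, whatever its screening rank, once you have confirmed that its replication matches the empty vector.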